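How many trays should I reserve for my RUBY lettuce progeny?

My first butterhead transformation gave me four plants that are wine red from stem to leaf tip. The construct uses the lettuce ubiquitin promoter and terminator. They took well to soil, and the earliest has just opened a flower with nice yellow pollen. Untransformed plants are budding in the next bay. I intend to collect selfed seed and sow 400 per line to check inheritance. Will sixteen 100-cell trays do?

Selfing and counting on a thousand seeds works for ordinary lettuce, but could overestimate your harvest twentyfold or more. Plants that red appear largely male sterile, however healthy their leaves and pollen look. Expect 0–50 selfed seeds apiece.

Start wiping wild-type pollen onto their stigmas as soon as your donors open. Tag those heads, collect them about two weeks later, and leave the rest to self. Even then, expect only tens of offspring. The evidence is limited, so count filled seed before reserving trays. For marker use next time, choose the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.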